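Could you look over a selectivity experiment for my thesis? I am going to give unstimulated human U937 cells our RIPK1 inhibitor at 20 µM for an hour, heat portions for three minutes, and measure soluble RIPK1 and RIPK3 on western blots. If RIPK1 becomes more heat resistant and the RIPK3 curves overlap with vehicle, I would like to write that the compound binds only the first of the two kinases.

Overlapping curves count against binding only if a known binder would separate them. In unstimulated U937 cells, the RIPK3 inhibitor GSK′872 at 20 µM does not detectably separate them on a blot, although it binds the purified kinase domain.

Keep your cell experiment for RIPK1, with GSK′481 as the reference. For RIPK3, combine 6.5 µg purified human kinase domain with SYPRO Orange, a dye that reports unfolding, in 25 µl. Test a threefold series descending from 30 µM beside vehicle and 30 µM GSK′872. Heat at 1 °C per minute from 25 to 80 °C, compare melting temperatures, and confirm with a kinase activity assay. If GSK′872 shifts and inhibits the protein and yours does neither, yours probably spares that domain, as measured outside cells.

The student wrote back, "Do we know why the shift goes missing?"

The expert answered, "The reason is unsettled. Binding might hardly change RIPK3's stability in cells, or blots might be too coarse to catch it. In either case, base your RIPK3 conclusion on purified protein."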